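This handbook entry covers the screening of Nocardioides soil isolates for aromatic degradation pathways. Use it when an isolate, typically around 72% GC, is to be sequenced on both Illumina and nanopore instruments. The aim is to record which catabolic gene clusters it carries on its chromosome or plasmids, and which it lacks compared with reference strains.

The GC content exceeds about 70%, where short-read-first hybrids can omit complete clusters. Such loss is confirmed for Pseudonocardia with older nanopore chemistry. Reports from different labs are mixed, so check each Nocardioides isolate.

1. Collect about 70× long reads, excluding those under 500 bases or mean quality 9, to support an independent assembly.
2. Assemble them alone with Canu, which avoids dependence on the short-read graph.
3. Correct base errors with short reads in Pilon. R10.4 data at 40× or more gain little.
4. Annotate this assembly and the hybrid, because either can miss something, including small plasmids in Canu's case.
5. Align them as DNA, since errors can obscure protein matches. Discount contaminants and duplicated ends.
6. Retain the hybrid unless it lacks regions continuously covered by long reads. In that case, use Canu's assembly plus read-supported hybrid-only sequence.
7. Map raw long reads to a relative carrying any missing cluster, since both assemblies could omit it. Record "absent" only for covered flanks without cluster-specific coverage. Record unresolved cases as "not detected in this assembly", giving the method.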